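How can a surfactant get credit for a flow it doesn't cause? Feed concentrated acid and base into opposite sides of a shallow well, to switch a surfactant on and off, and paired vortices appear. They also appear when no surfactant can form, possibly through buoyancy. Whatever operates a switch can have effects of its own.

**Exercise.**

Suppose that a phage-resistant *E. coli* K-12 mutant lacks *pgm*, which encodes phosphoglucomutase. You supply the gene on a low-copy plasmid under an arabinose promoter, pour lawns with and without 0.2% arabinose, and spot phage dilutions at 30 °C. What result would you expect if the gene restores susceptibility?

**Solution.** The treatment that turns the gene on also changes the cells' surroundings, and any direct effect will be counted as the gene's. Arabinose corresponds to the feeds, Pgm to the surfactant, and plaques to the vortices. You would expect plaques on induction, but you might get them from a useless plasmid too.

A sugar inducer can itself reverse a sugar-metabolism defect. Arabinose makes an *Erwinia amylovora pgm* mutant susceptible to some phages, despite having no obvious bypass route and restoring no measurable exopolysaccharide. In *E. coli* this is a suspicion to test.

Plate the wild type, the empty-vector mutant and the complemented mutant, each with and without arabinose. Credit the gene if the complemented strain becomes sensitive while the empty-vector mutant stays resistant on arabinose. If both become equally sensitive, repeat with the native promoter.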